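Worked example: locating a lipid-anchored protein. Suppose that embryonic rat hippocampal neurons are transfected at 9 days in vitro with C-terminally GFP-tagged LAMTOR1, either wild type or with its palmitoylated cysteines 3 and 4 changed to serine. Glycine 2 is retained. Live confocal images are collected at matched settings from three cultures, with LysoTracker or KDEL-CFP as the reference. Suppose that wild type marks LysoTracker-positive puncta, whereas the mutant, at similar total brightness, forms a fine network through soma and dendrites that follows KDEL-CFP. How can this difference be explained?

LAMTOR1 has no transmembrane segment. Myristate on glycine 2 gives it weak, reversible membrane affinity, and palmitate on cysteines 3 and 4 holds it on lysosomes. The mutant can still be myristoylated, so it can sample membranes, of which the endoplasmic reticulum (ER) is the most extensive.

Could the pattern instead be aggregated protein? Aggregates would form bright clumps or inclusions, whereas this signal is a fine network that follows KDEL-CFP into the dendrites. Similar brightness also argues against overload peculiar to the mutant.

The difference therefore reflects loss of the palmitate anchors. Cysteines 3 and 4 are needed for lysosomal localisation, and without them LAMTOR1 associates mainly with the ER.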